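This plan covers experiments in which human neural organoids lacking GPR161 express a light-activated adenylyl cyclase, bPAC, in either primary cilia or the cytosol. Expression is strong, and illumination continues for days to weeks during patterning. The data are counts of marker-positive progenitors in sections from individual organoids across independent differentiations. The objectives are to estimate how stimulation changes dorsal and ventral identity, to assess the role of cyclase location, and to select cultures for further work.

A quick comparison of the two illuminated lines could wrongly conclude that stimulation did nothing, when both had been dorsalised. Long-lasting cAMP elevation opposes the effect of GPR161 loss even when it originates in the cytosol. That arm will count as an active treatment unless specificity is demonstrated at the dose and duration used.

1. Predictions will follow cyclase activity first. Parental mutants should have the most ventral progenitors regardless of lighting, unlit bPAC lines as many or somewhat fewer, and both illuminated lines the fewest. Ventral samples will come from parents.

2. A pilot will expose parents continuously to 500 nM forskolin. Rescue will strengthen the expectation of a cytosolic effect.

3. Constructs will carry F198Y, since the wild-type enzyme can partly restore dorsal fate without illumination. Handling will take place under 660 nm light, and each unlit line will be checked against its parent.

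4. Stimulation will begin at 470 nm for 100 ms every two minutes, because 500 ms pulses risk poor viability. Cultures without bPAC will receive the same exposure.

5. With V denoting ventral fraction, each construct's effect is D = V(dark) − V(light). The location effect is D(ciliary) − D(cytosolic), estimated as the construct-by-light interaction with a confidence interval. A positive ciliary D establishes only sufficiency. Specificity will be pursued by reducing light or expression while measuring cAMP in both compartments.

6. Sibling organoids will be stained before samples are committed. NKX2.1 and NKX2.2 will be scored independently of PAX6, as losing ventral markers does not guarantee gaining a dorsal one. FOXA2 and GSX2 will help distinguish hypothalamus-like from ganglionic eminence-like tissue.

These expectations rest on limited evidence about direction, so effect sizes will be measured locally. Neither equal potency nor total ventral loss is assumed, and brief stimulation, weaker expression or other tissues may still reveal ciliary specificity.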